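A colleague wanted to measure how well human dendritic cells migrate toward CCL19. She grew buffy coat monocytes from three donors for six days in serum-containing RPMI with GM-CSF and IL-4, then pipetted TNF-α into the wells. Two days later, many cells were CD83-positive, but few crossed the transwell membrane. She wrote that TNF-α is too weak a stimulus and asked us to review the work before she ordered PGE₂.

Her conclusion is premature, because the cells matured with IL-4 still in the wells. IL-4 drives differentiation, but it then opposes maturation by TNF-α, lowering CCR7, chemotaxis and T cell stimulation. It can cost nearly half the migration. The CD83 stain would not have warned her, since IL-4 favors cells that carry CD83 without CCR7 or CD25.

She should repeat the work as follows, taking most care over the washes.

1. Collect all the immature cells, including those floating. Centrifuge them and discard the spent medium.
2. Wash two or three times in a large volume of cytokine-free RPMI. As little as 1 ng/mL IL-4 lowers CCR7, so replacing part of the medium is unlikely to be enough.
3. Resuspend in fresh RPMI with 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α. Add neither IL-4 nor IL-13, which also suppresses CCR7.
4. For this first repeat, return IL-4 to one portion of each donor's cells and keep another portion immature.
5. Harvest at 48 hours. The cells retain their viability and identity for that long without IL-4.
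6. Confirm identity with CD1a and DC-SIGN, and stain CCR7 and CD25 together with CD83. Roughly half the cells matured without IL-4 may carry both CCR7 and CD25.
7. Allow five hours of migration across 8 µm pores toward 500–1000 ng/mL CCL19 in RPMI with 1% human albumin. Subtract each condition's own migration toward medium alone, which IL-4 can raise.

The evidence comes from one laboratory's serum-containing cultures, and donors vary, so her paired portions will show how much this matters in her hands. Withdrawal has not been compared with adding PGE₂, but she should see what the cells do without IL-4 before deciding that they need it.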